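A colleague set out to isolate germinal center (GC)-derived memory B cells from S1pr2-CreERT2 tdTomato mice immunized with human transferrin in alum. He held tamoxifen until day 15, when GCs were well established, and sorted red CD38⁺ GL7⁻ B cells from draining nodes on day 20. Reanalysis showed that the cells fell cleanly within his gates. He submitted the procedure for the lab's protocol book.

The sort was clean, but something like half of these cells may have bypassed GCs. Activated B cells continue to acquire this label and enter memory directly, so waiting until day 15 offered no protection. Extra stains won't rescue it: transferrin bait could increase their share, and excluding IgM⁺ and IgD⁺ cells would remove about half the true GC output.

The protocol needs a division reporter. He should use S1pr2-CreERT2 with Vav-tTA and Col1a1-tetO-H2B-mCherry, replacing tdTomato with Rosa26-LSL-ZsGreen to avoid spectral overlap. To keep his day 15 pulse, he should inject 2 mg doxycycline intraperitoneally on day 12 and provide 1 g/L in 5% sucrose water until day 18. On day 20, he should collect green memory cells that have diluted their mCherry, judged against the same animal's dim GC cells and bright follicular cells.

That fraction will be mainly GC-derived, although vigorous extrafollicular division can blur the split. Because laboratories have had differing results, anyone adopting the protocol should confirm higher CD80, PD-L2, and mutation loads in the dim fraction.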